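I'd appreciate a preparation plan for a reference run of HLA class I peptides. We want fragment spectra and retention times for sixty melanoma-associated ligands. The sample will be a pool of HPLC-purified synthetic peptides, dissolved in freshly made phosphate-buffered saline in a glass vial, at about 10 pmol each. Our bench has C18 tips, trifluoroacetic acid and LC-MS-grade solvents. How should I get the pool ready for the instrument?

Most people would reach for a C18 tip, and here that is the right choice.

C18 causes trouble when HLA peptides bring detergents or polymers with them, as they do from many immunopurifications. Those contaminants survive desalting, coelute with peptides, suppress their ionization and compete for fragmentation. Such samples belong on a hydrophilic interaction tip packed with polyhydroxyethyl aspartamide. Your pool is purified synthetic material in saline and has never been through lysis or antibody capture. What needs removing is salt, which C18 handles well under ordinary loading in trifluoroacetic acid (TFA).

1. Take an aliquot containing about 1 pmol of each peptide. Dilute it to 50 µl and acidify with TFA to below pH 3. TFA pairs with the peptides' positive charges and helps them bind.
2. Wet a C18 tip with 50 µl acetonitrile, then pass through 50 µl of 50% acetonitrile containing 0.1% TFA.
3. Equilibrate twice with 50 µl of 0.1% TFA in water, so that the bed is aqueous when the sample arrives.
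4. Load the acidified pool slowly. The peptides stay on the resin while the saline passes through.
5. Wash twice with 50 µl of 0.1% TFA to clear the remaining phosphate and chloride.
6. Elute twice with 30 µl of 50% acetonitrile containing 0.1% TFA, collecting both portions together.
7. Remove the solvent in a vacuum concentrator. Redissolve in 20 µl of your normal injection solvent, giving a nominal 50 fmol of each peptide per microliter.
8. Acquire on the gradient and collision settings that you use for biological samples, so that the reference values transfer. Search against the sixty known sequences and record the spectrum and retention time of each.

Desalt the pool on C18, inject 1 µl, and build your reference library from that run.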